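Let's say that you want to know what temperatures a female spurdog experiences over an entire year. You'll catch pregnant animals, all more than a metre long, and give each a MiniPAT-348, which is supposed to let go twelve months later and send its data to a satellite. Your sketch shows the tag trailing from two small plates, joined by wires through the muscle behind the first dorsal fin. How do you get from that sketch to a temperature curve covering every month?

A tag records the shark's year only while it stays on the shark, and on spurdog, wires through muscle alone can work their way out. Look at your sketch. Both wires are behind the fin, conveniently clear of the spine, and both are in muscle. Nothing has to snap for you to lose that tag. It leaves with the plates and harness attached. You should expect that to happen to most of your tags at around six or seven months. Treat the number as approximate, since there's just one season behind it. You'd be drawing an annual curve with nearly half the calendar close to empty.

Now slide the plates forward until they sit below the fin, one on each flank. You want the front wire to cross the cartilage exactly where the first dorsal spine begins. If you write down one thing today, make it that landmark. On big pregnant females like these, with this tag, the forward position can last a full year.

How do you do it? You begin with a dead shark of about the same size, and you find two things in it, the cartilage and the vertebral column. That shows you where your needle has to go and what it has to miss.

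Next you make up the kit. There are two plastic plates, 45 by 10 by 2 millimetres, sitting on 3 millimetre silicone pads. The wire is 0.8 millimetre stainless steel, and the harness is 1 millimetre braided nylon.

On the live animal, the front needle goes in at one flank, through the cartilage, and out at the other, clear of the vertebral column. The second goes through the muscle behind it, wherever the plate holes dictate. Pull the wire through and secure the plates. To guard against tangling, give the harness only as much loop as the tag needs to trail clear of the fin.

So correct your sketch now. For twelve months of temperatures, draw that front wire through the cartilage.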